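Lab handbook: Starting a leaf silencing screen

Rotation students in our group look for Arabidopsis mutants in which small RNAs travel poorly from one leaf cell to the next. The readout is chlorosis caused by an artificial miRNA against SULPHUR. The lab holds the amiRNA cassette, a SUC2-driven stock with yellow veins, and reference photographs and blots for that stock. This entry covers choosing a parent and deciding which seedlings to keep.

1. Put the cassette under ATML1. RNA made in the nearly colourless epidermis must cross secondary plasmodesmata to bleach mesophyll. Our SUC2 stock can conceal faults in those channels, because primary plasmodesmata and phloem also feed its halos.
2. Select a well-bleached but fertile single-locus parent, since stronger expression also stunts plants.
3. Confirm that mesophyll-expressed P19 restores some green and binding-defective P19 does not. This ties the colour to incoming small RNA.
4. Save M2 seedlings with partly greener blades, and compare chlorotic area per rosette area with the parent's. Full recovery is unlikely, as severe channel defects kill.
5. Measure the mesophyll/epidermis amiRNA ratio before rejecting anything for a faint blot. Movement mutants may contain less amiRNA, and a ratio below the parent's helps identify them.
6. Verify normal AGO1 loading and, ideally, undiminished SULPHUR silencing in epidermis, because broken silencing machinery also turns leaves green.

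Few mutants have been found this way, so run a small batch through every step before scaling up.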